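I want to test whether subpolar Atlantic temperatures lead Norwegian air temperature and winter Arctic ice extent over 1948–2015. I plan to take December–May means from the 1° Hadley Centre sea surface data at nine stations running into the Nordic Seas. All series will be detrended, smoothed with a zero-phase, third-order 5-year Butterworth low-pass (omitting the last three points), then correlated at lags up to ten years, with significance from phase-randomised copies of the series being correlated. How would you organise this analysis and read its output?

Smoothing leaves your 68 years with roughly 25 independent values at most, so sizeable correlations can arise by chance. Your surrogates already allow for this, because phase-randomising the filtered series preserves their autocorrelation. Expect to need correlations of roughly 0.5 or more. The zero-phase filter itself introduces no lag.

Order the stations downstream and correlate each with the first, then with Norwegian air temperature and ice extent, defining positive lags as the ocean leading. Plot correlation by station and lag, including negative lags. For each of at least 1,000 surrogates, keep the largest absolute correlation across the lags searched, and use the 95th percentile as your threshold. Choose the main subpolar station beforehand.

A travelling signal should correlate positively with air temperature and negatively with ice, with the lead shrinking towards the Nordic Seas. Peaks near zero everywhere would suggest shared atmospheric forcing. Peaks will be broad, so read lags to within a year or two. Significant leads that shorten downstream would support your hypothesis.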